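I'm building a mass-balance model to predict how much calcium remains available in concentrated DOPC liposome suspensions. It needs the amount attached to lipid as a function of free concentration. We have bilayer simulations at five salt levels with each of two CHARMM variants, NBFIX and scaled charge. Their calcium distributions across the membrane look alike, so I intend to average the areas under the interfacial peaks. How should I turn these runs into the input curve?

Those areas mix lipid-coordinated calcium with hydrated calcium at the same depth. On phosphatidylcholine, NBFIX produces far less coordination even when the peaks agree, so build a separate contact isotherm for each variant.

Call an ion bound when its nearest phosphate or ester carbonyl oxygen, allowing for periodicity, lies inside the first radial distribution minimum, near 0.325 nm. Let r be the mean number of distinct bound ions divided by all lipids. Obtain the free concentration from the most distant water as c = 55.5 M × calcium ions/water molecules. After checking that ions exchange repeatedly, plot r against c.

Compare both curves with an experimental isotherm before choosing one. Charge scaling should run a little low and NBFIX much lower, so averaging them would worsen your input.

Then solve total calcium = c + r(c) × accessible lipid concentration. This balance leaves out water-separated ions gathered near the surface. If your prediction must include all accumulation, replace r with the surface excess per lipid from the model you have validated.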